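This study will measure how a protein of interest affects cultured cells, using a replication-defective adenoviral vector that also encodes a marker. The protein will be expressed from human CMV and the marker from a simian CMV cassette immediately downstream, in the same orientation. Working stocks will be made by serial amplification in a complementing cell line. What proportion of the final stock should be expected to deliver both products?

We will not assume that most of it does. With these promoters, ChAd63 grown in HEK293 cells can lose nearly all of its upstream gene within three passages, despite promoter identity of only about 61%. For other genes, backbones and cells, the extent must be measured, and marker titre cannot supply it.

DNA from purified virus at the working passage will be digested beside the parental plasmid with enzymes that release the upstream gene. A depleted gene fragment with additional bands will be scored as rearrangement. Matching patterns will exclude major loss only.

For dosing, digital PCR will give the retained fraction, defined as the viral gene/backbone ratio divided by the plasmid gene/backbone ratio. Any deletion junction will be sequenced, and a hybrid promoter will confirm the probable cause, recombination between promoters.

Rearranged stocks will be excluded from the analysis. They will be replaced by two single-cassette vectors at a titrated ratio or, if each cell needs both genes, by a trial of CMV with EF1α that must pass the same checks.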